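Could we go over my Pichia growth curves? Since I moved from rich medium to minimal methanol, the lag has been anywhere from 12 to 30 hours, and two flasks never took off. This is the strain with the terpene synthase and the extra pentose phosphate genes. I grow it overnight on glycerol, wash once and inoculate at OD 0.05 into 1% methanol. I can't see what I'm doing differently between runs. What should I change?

Inoculate at OD 0.5 to 1 into 0.5% methanol, from a preculture harvested at the same density each time. Cells must build their methanol enzymes and peroxisomes before growing, and at OD 0.05 without rich nutrients, small differences become long lags.

I'd suspect these causes, in order:

- The preculture varies. An overnight culture may be still repressed by glycerol or already starving. Harvest at OD 2 to 6 from minimal glycerol and wash twice. If the lag persists, adapt overnight in 0.1% glycerol plus 0.5% methanol.
- Methanol exposure varies. Unadapted cells can accumulate formaldehyde, while long lags allow evaporation. Start at 0.5% and feed 0.5% daily once growth begins, using baffled flasks at 28 to 30 °C.
- The medium is marginal. Use 100 mM potassium phosphate at pH 6 and fresh, filter-sterilised biotin at 0.4 mg/L.
- The construct is a burden. Methanol-driven promoters would switch your genes on just as the cells are adapting.

To separate these, split one preculture into duplicate flasks at OD 0.05 and 0.5, each with 0.5% and 1% methanol, and do the same with the parent. If both strains struggle everywhere, remake the medium. If only yours does, restreak from the freezer and check its Mut phenotype, since disrupting AOX1 makes methanol growth very slow. A sorbitol co-feed at 5 to 10 g/L is a good fallback because it does not repress induction.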